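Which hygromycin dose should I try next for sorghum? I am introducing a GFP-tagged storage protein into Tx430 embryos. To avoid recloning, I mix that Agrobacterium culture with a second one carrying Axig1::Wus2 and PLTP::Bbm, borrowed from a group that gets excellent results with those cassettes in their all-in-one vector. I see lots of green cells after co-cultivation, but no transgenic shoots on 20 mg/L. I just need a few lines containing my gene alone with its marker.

Keep the dose and replace the borrowed plasmid with one in which PLTP drives Wus2 as well as Bbm.

In your friends' vector, WUS works inside the cell that produces it, so a weak promoter like Axig1 will do. You are asking it to spread from one cell and trigger embryo formation in others that took up only your construct. That takes strong expression. Green cells tell you that DNA got in, but say nothing about that stimulus. Easing selection would probably just give you more escapes.

With the replacement, set both cultures to OD550 0.7 and use nine volumes of yours to one of the morphogene culture. Infect for five minutes, co-cultivate for a week, rest for a week, select at 20 mg/L, and root without hygromycin. Use PCR to remove plants lacking your gene or carrying morphogenes. Roughly one independent clean event per ten embryos is a reasonable starting hope.

This diagnosis is likely rather than proven, so run some embryos with the old plasmid alongside to test it.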